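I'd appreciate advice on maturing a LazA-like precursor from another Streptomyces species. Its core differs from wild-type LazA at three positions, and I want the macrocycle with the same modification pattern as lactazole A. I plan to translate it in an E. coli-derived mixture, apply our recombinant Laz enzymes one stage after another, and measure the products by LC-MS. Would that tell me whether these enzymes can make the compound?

Divide one translation batch among three addition schedules, including one with everything present from the start. A single staged reaction could make you reject a perfectly usable precursor.

Even wild-type LazA comes out wrong when its azoles are installed first, although related pathways work in that order. It mainly gains an extra dehydration if LazC comes last, and misses one if LazC arrives with the dehydratase. Given all the components together, it yields lactazole A with less than 1% of those byproducts. Whether your homolog shares this behavior is an open question, which the following comparison will answer.

1. Calculate your target's mass and the masses one water above and below it. Doubly charged ions will be about 9 m/z units apart.
2. Dispense three 2.5 µL portions of translation product.
3. Give the first 12.5 µL of a solution containing 2 µM each of LazB, LazC and LazF; 1 µM each of LazD, LazE and Streptomyces glutamyl-tRNA synthetase; 10 µM Streptomyces tRNA-Glu; 5 mM ATP; 10 mM MgCl2; 1 mM DTT; and 50 mM Tris, pH 8.0.
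4. Pretreat the second with LazDEF, then supply LazB, LazC, tRNA and synthetase together.
5. Pretreat the third with LazDEF, follow with LazB, tRNA and synthetase, and add LazC last.
6. Match the dehydratase concentration and exposure across the tubes, aiming for around 16 hours at 25 °C, so that unequal treatment doesn't masquerade as an effect of order.
7. Run wild-type LazA with the complete mix as a control. Expect m/z 701.20, agreeing with a standard in retention and fragmentation, and almost nothing at 692.20 or 710.20.
8. Extract your three calculated ions from each homolog run, and use MS/MS to check where the modifications lie.

Adopt whichever schedule gives your intended macrocycle most cleanly.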